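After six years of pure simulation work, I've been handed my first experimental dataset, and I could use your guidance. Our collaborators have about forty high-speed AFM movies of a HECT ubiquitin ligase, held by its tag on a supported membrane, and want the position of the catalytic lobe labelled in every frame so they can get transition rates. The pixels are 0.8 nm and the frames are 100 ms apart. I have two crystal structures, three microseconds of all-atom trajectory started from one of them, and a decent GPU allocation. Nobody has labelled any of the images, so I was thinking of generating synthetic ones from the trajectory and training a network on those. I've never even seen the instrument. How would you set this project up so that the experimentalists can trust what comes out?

I'd train the network, with motion between scan lines built into the images. A tethered protein jiggles, so direct fitting of static images can match ragged edges and misplace the lobe. Keep fitting as a baseline, since it may suffice for coarse distinctions and the network's advantage on real frames is uncertain.

First spend a day at the instrument, and get raw heights, calibration and line timing. Your short trajectory probably misses states, so sample the interlobe hinge broadly from both crystal structures, using coarse-grained simulation if needed, and cluster into states. Render snapshots in orientations the tether allows, with tip radii of roughly 1 to 5 nm and measured noise. BioAFMviewer or afmize will get you started.

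For every line, displace the initial pose afresh, starting with Gaussian standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, capped at 1.2 nm, 5° and 10°. Widen these until they cover your frames' raggedness. Train a joint classifier and denoiser on at least a million distorted and clean pairs. Assign the state first, then fit its orientation to the denoised image. Merge indistinguishable positions, because the tip limits resolution more than the pixels do, and allow an unassignable label, since the lobe can move within a frame.

Have two experimentalists independently label a few hundred frames. Their agreement is your benchmark. Hold out whole trajectories and movies for testing both methods, since neighbouring frames are correlated.

Get rates from a hidden Markov model on the state probabilities divided by training frequencies, because hard labels turn noise into transitions. Bootstrap over molecules, and treat dwells below about 200 to 300 ms as unresolved.

Finally, show that you recover known rates from jittered synthetic movies and, if available, see reduced motion in a hinge mutant. Give your collaborators movies with fits and confidence overlaid, starting with three before processing all forty.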